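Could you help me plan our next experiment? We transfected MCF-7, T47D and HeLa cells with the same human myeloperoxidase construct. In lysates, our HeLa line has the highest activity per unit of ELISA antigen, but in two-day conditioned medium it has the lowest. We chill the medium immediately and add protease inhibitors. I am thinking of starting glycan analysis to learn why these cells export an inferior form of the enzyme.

The ranking flips only after the enzyme leaves the cell, which makes me suspect the medium. Hydrogen peroxide formed there disables MPO irreversibly, by different amounts in different cultures, and your ELISA still detects the casualties. Chilling comes too late. Postpone the glycans and try this.

1. Protect the enzyme during secretion by including catalase in complete medium, kept dark and replaced every 24 hours. No optimum is established, so test doses around 0.5 µM and select one that saturates the benefit in every line.

2. Run unprotected cultures alongside, plus untransfected cells given catalase.

3. Collect into 50 nM catalase and 1 mM PMSF, clarify, and freeze at −80°C.

4. Immunocapture the MPO and wash before TMB development, because residual catalase and serum distort the assay.

5. Quantify antigen separately against the same purified MPO standard, then take 100 × active/total.

If HeLa's secreted enzyme rises toward the standard and joins the others, you were measuring peroxide damage. A deficit that remains at saturating catalase would justify examining the protein itself.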